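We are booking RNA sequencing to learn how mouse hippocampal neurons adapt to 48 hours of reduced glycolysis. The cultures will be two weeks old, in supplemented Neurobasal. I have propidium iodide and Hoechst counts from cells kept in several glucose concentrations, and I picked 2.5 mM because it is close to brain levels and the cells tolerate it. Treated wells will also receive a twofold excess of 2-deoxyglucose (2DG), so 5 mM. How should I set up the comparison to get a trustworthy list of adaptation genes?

Make 10 mM glucose with 20 mM 2DG your starting candidate, and establish survival before collecting any RNA. At a 1:2 ratio, neuronal death rises as glucose falls, even though there is less inhibitor. At 2.5/5 mM, your gene list could reflect injury and a changed mix of surviving cells. Counts taken without 2DG cannot tell you whether that glucose supply remains adequate once it is added.

One untested explanation is that neurons need a minimum glucose flux. Their transporters half-saturate in the millimolar range, so diluting both sugars reduces uptake even at a constant ratio.

Prepare for sequencing in this order.

1. Complete your glucose-only series over 48 hours, covering 10, 5, 2.5 and 1 mM.
2. Test glucose/2DG at 10/20, 5/10, 2.5/5 and 1/2 mM. Pair each with the same glucose plus mannitol at the concentration of the omitted 2DG.
3. Calculate the dead fraction as propidium iodide-positive nuclei divided by Hoechst-positive nuclei. Compare each pair across independent preparations.
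4. Take a mixture with no excess death and follow it past your harvest time, for example to 72 and 96 hours. If cells die, try more glucose instead of diluting the mixture.
5. Check that this exact mixture inhibits glycolysis, for instance by lowering NADH/NAD+ after about two hours. Good survival does not mean the treatment has failed.

Then sequence that condition and its mannitol control from several independent preparations, staining sister wells at each harvest.

The evidence for the concentration trend is thin, and low glucose itself may contribute, so let your own counts set the cutoff. Keep density, medium volume, glial content and alternative fuels the same between the pilot and the harvest, and titrate again if any of them changes.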